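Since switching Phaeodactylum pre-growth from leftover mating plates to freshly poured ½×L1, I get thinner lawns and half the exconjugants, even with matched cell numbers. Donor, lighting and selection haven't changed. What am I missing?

You're most likely missing the LB. Standard mating plates contain 5% LB, and pre-growth on it gives both thicker lawns and more exconjugants from the same number of cells, enough to account for your twofold drop. The reason is uncertain, but Phaeodactylum may use the organic nutrients, and matching cell numbers doesn't match physiology. Add 5% (v/v) LB to the pre-growth agar before autoclaving, so that one recipe serves for both growth and mating.

The next candidate is moisture. Your leftovers had time to dry, whereas fresh plates absorb the inoculum slowly and can give uneven lawns. Dry them with the lids off in the hood for 30 to 45 minutes. If your mating plates are now fresher too, dry those especially well, because a liquid film hinders stable contact with the donor. Also check the new recipe: ½×L1 can mean half-strength seawater with full nutrients or half of everything, and the two pours may differ.

One experiment should separate these. Pour a single batch of base medium with and without LB, and use each both fresh and dried, including any remaining leftovers as a reference. Spread 2.5 × 10⁷ cells per plate in triplicate, grow for four days and count the harvest. Then mate equal numbers using one donor culture and one batch of mating plates. The harvest gives you an early hint, and the colonies will show whether efficiency follows LB or drying. If only the leftovers perform well, remake the base medium with fresh stocks and the original agar.

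Since bacteria can also thicken a lawn, check it under the microscope, or streak the diatom stock on marine agar and incubate it in the dark for a week. A few resident bacteria are no reason to omit LB, but reduce a heavy load first. Until yields recover, grow an extra recipient plate, harvest a day earlier if growth is levelling off, and run two matings per construct to cover the shortfall.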